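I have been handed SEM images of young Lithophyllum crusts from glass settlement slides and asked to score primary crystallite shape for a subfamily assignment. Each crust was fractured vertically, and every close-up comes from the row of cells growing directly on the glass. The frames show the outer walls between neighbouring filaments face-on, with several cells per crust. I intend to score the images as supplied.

Do I need different fields? I would if these came from perithallus or epithallus, where a plate-bearing Lithophyllum can look granular and be misclassified. But cells growing on the glass are the primary hypothallus, where plates show most clearly, so that concern does not apply.

I will score the supplied frames, confirm each shape across several cells, and write the tissue beside it. Since labs have had mixed results with this character, I will also look at the same layer in our sequenced reference. The crusts need no further imaging.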